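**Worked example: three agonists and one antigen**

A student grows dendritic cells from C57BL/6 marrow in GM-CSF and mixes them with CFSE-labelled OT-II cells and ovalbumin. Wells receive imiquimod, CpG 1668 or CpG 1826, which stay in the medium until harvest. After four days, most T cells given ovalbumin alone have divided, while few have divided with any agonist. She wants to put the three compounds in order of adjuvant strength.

Ordering these small responses would confuse weak stimulation with strong suppression. The dendritic cells prime well unaided, and the agonists make them apply two brakes, nitric oxide and prostaglandin E2 (PGE2). Releasing the first barely helps, releasing the second helps modestly, and releasing both gives more than the sum. She therefore needs a crossed design.

First, she seeds 1×10^5 dendritic cells and 5×10^5 labelled T cells per well of a 48-well plate. Each agonist and its vehicle are tested with 25 μg/ml ovalbumin and without antigen, since TLR7 stimulation can kill even unprimed T cells.

Second, and most importantly, she starts each condition in four versions: solvent, the nitric oxide synthase inhibitor L-NMMA at 40 μM, the cyclooxygenase inhibitor indomethacin at 10 μM, and the two together. An extra drug-free series receives 0.1 μM cognate peptide, whose stronger signal may distinguish the agonists.

Third, on day four she measures CFSE dilution, viable cell numbers and the dead CD4 fraction. Supernatants go to a Griess assay for nitrite and ELISAs for PGE2 and IFN-γ. Poor rescue with leftover nitrite or PGE2 calls for inhibitor titration.

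Fourth, she calculates (agonist plus antigen response) ÷ (antigen-only response) within each version, because the drugs lift the control too. The double-inhibitor ratio estimates stimulation. The solvent ratio, read with mediators and death, describes suppression.

She reports both, as the leader after rescue may trail in mice. Milder suppression and lower mediator output may be the better guide, though that association is tentative.

Finally, she tests her order with 5×10^3 T cells on 1×10^5 dendritic cells, fed for two weeks. Yield is the ratio of target to congenic reference events, multiplied by the reference cells added at harvest. She confirms it in mice about eleven days after immunisation.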